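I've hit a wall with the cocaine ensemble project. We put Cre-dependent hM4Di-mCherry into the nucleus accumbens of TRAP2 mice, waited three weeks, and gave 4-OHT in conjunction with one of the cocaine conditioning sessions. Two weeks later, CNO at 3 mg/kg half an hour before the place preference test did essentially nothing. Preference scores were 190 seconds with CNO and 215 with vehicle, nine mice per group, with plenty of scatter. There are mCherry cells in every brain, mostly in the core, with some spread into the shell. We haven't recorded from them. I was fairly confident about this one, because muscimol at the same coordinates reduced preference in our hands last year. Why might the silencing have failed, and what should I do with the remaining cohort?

My best bet is that you silenced too few relevant cells. Muscimol inhibits nearly everything locally, whereas you tagged one session's ensemble. In order, I'd suspect:

1. Conditioning cells overlap poorly with retrieval cells. Next time, tag a drug-free preference test, or two conditioning sessions, with 50 mg/kg 4-OHT.
2. hM4Di inhibited weakly. Try fresh CNO at 5 mg/kg or deschloroclozapine at 0.1 mg/kg, with mCherry-only controls.
3. Scatter hid a partial effect, which a crossover would help reveal.

Retest the remaining mice with treatments swapped, allowing for extinction. Save a few for slice recordings, and perfuse the rest 90 minutes after testing to stain for Fos. Little Fos/mCherry overlap after vehicle implicates tagging, while good overlap undiminished by CNO implicates inhibition. If both check out, this ensemble may be dispensable.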